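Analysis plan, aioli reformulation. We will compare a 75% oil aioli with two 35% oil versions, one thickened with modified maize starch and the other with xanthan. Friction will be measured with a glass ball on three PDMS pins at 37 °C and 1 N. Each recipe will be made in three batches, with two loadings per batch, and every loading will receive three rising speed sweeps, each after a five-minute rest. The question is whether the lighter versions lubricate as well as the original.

Retain sweep 1, and average only sweeps that share a number. At each speed, calculate each recipe's mean and standard deviation across fresh loadings, using batch means to test recipe differences. Compare recipes in three panels, one per sweep, against log speed.

Shear and warmth alter the aioli, so the panels run from nearly intact to well-worked material. Friction may fall further between sweeps in the thickened versions. Excluding sweep 1 as running-in could therefore hide most of the original's advantage, and pooling all three would dilute it.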